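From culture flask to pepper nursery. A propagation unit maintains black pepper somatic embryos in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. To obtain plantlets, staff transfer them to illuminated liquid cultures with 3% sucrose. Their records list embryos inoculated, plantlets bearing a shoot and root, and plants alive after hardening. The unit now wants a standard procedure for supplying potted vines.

The sugar supplied during conversion largely decides whether pepper plantlets survive in soil. Sucrose gives respectable plantlet counts, but proliferation continues, tissues are glassier and taproots are weak. Expect to lose about half, even after rooting on charcoal medium. Glucose produces thick, branched taproots, and nearly all such plantlets should establish under controlled conditions.

Keep 1% sucrose for multiplication. For conversion, replace all sucrose with 30 g/L glucose in full-strength, hormone-free liquid SH. Adjust to pH 5.8 and autoclave at 121°C for 15 minutes. Shake about 50 mg of torpedo to cotyledonary embryos in 50 mL per 250 mL flask, at 25°C under 16-hour days, renewing the medium on day 15. Around day 30, pot well-rooted green plantlets directly into equal parts sand and potting soil. Cover them with moistened clear bags for 15 days.

The evidence covers few varieties, and greenhouse survival may be lower. Before adopting the procedure, follow at least three flasks per sugar through hardening and compare established plants per starting embryo.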